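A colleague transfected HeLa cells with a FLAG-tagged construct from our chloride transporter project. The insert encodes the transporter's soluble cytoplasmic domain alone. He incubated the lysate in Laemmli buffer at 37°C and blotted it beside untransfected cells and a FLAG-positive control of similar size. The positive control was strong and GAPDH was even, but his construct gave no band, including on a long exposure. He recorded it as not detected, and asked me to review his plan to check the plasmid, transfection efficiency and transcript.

His plan is sound. A blank lane after treatment at 37°C can mislead when the target is a very hydrophobic, multipass membrane protein. Such a protein may disappear with even mild warming, probably through aggregation, and I would then ask for a fresh pellet prepared at room temperature before any other troubleshooting.

This insert, however, encodes only the soluble cytoplasmic domain. It contains none of the membrane-spanning helices that raise that concern, and soluble proteins generally tolerate warming or boiling in SDS. There is no reason to delay his checks for a temperature comparison.

The blot can be read in the ordinary way. The positive control shows that transfer and FLAG detection worked in the relevant size range, and GAPDH shows that lysate was loaded evenly. "Not detected" is a fair record. I told him to go ahead with sequencing the plasmid, paying attention to the start codon and the reading frame through the tag, and then to confirm that the cells took it up and transcribed it.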